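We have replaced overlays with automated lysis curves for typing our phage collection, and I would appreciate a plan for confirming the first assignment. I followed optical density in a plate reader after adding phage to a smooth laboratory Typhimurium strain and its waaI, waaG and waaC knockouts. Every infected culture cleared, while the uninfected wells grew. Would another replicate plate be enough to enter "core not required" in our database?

Replication cannot settle this. Those knockouts also lose O-antigen, so they might lyse through a newly exposed protein even if the parent requires a core sugar. Add ΔwaaB, which removes a branch galactose, and its complemented derivative. Verify a normal O-antigen ladder by silver staining. Measure adsorption on every strain, including those that clear, starting with 0.01 phage per cell for 20 minutes. Calculate 1 − (supernatant titre / cell-free control titre). Resistance reversed by complementation establishes a need for that galactose, while continued sensitivity leaves the main-chain sugars unresolved.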